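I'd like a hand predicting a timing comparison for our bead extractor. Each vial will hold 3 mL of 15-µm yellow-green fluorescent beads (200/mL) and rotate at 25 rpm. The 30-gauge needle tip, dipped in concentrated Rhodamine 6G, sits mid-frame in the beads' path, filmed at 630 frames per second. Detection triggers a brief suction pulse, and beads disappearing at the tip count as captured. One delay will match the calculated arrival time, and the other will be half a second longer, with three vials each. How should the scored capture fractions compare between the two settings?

I first ask what calculated arrival times rely on: particles that follow the liquid and stay visible, as flow tracers do. These beads, presumably polystyrene, qualify. They are bright and settle at roughly 6 µm per second in water, which is negligible between detection and suction.

At 25 rpm, half a second is 75 degrees of rotation. Assuming a path radius of 5 mm, I get roughly 13 mm per second, putting the bead 6 to 7 mm beyond a 0.3 mm needle when the late pulse fires. With only one bead per 5 µL, a small pulse should seldom catch a bystander.

Could the rhodamine glare hide beads, or the needle deflect them, mimicking capture? To erase the difference, most passing beads would have to vanish and stay invisible. But crossing the tip takes roughly 25 milliseconds, or 15 frames, and the mid-frame position leaves room to see them emerge. Gentle laminar flow should return most close to their original paths, so I expect only occasional false scores.

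I therefore predict a clearly higher scored capture fraction at the matched delay, with the late setting near zero and its beads visibly continuing downstream before suction begins.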